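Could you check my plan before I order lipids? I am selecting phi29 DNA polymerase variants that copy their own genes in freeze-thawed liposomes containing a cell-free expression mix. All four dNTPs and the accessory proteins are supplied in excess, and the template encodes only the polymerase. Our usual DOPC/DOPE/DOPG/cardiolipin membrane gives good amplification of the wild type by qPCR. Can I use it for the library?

Yes, keep your membrane. Good amplification would be insufficient evidence if the selected enzyme made a nucleotide needed for replication, because even charged products can escape and feed inactive neighbors. That would call for about 30 mol% cholesterol and a test mixing separately prepared active and inactive liposomes.

Your liposomes all receive their dNTPs from the start. What distinguishes them is the polymerase, a protein too large to cross an intact bilayer. Load the DNA sparsely, put DNase outside, confirm enrichment with premixed active and inactive templates, and begin selecting.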